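Can a control already have the defect under study? Conditional knockout mice carry inserted DNA, supposedly harmless until the enzyme Cre deletes the gene. In one Atf4 allele, the insertion itself disrupts splicing, so controls lack the protein and deletion seems to do nothing. Whatever a baseline shares with the treatment vanishes from the comparison.

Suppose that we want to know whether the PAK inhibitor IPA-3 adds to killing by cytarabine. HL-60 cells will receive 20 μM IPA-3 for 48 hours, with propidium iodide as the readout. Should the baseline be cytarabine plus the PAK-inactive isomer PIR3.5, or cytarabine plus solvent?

The first baseline contains an extra intervention, and any harm it does will be deducted from the treatment's effect. PIR3.5 corresponds to the inserted DNA, except that it can overshoot. Alone, under these conditions, it kills roughly nine HL-60 cells in ten, while IPA-3 kills about three. A useful partner drug could appear protective.

Choose solvent. PIR3.5 needs validating in every line, so compare both isomers with vehicle at 5, 10 and 20 μM. Report its toxicity without subtracting it or inferring how IPA-3 kills. Hold cell density constant, since sparse cultures can accumulate more IPA-3, and attribute any added killing to PAK only if an unrelated inhibitor or genetic depletion reproduces it.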